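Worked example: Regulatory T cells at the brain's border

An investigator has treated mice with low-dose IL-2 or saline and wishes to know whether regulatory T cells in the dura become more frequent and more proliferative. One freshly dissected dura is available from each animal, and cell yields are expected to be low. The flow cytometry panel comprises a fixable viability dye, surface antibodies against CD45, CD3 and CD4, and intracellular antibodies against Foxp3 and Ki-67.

Digest the duras immediately and stain the resulting suspensions in the ordinary way. A different order is advisable when dural cells must be stimulated to reveal cytokines. In that case the tissue is stimulated intact, because prior dissociation reportedly lowers survival. Foxp3 and Ki-67, although intracellular, are already present at harvest. This panel therefore involves no stimulation, and the concern does not arise.

Incubate each membrane for 30 minutes at 37°C in 1 mL RPMI supplemented with 2% serum, 10 mM HEPES, collagenase D at 2.5 mg/mL and DNase I at 125 µg/mL. Break it up by vortexing and firm pipetting, strain through 70 µm mesh, and wash twice with cold PBS. Apply the viability dye and surface antibodies in a V-bottom plate. Then treat the cells with a fixation and permeabilization buffer intended for nuclear proteins, and stain for Foxp3 and Ki-67.

Express Foxp3+ cells as a fraction of live CD4+ T cells, and Ki-67+ cells as a fraction of that regulatory subset. Give both denominators, since small counts make percentages imprecise.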